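Mice kept awake by gentle handling for six hours from light onset can end up about 5% lighter than usual for that hour despite free chow, eating little extra until afterwards. Results differ between labs for unknown reasons, and intake can more than double during deprivation, so check your own mice. Comparing them only with freely fed, undisturbed controls risks mistaking effects of weight loss or feeding for effects of lost sleep.

The likely explanation for the weight loss is that waking costs energy the mice don't replace. However, lost water and gut contents could account for much of it, so weight is only a rough guide to energy balance.

1. Pilot your protocol alongside undisturbed controls. Measure intake over the six hours, allowing for spillage, then weigh each mouse. Do this four days before, one day before and on the deprivation day. Compare both measures with each mouse's baseline average and with controls. If neither differs, keep free chow. Otherwise follow step 2, step 3 or both. This detects a possible confound, but not its cause.

2. If intake rises, limit deprived mice to the controls' intake, or withhold food from both groups for all six hours, leaving water available. Withholding food can remove an apparent glucose-tolerance effect and reverse a pancreatic stress-marker response. Neither extra eating nor equal intake excludes an energy deficit, so recheck weight against controls.

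3. If weight falls, matching intake is not enough. The first thing to try is including both fed and fasted undisturbed groups. Fast the latter for the same six hours, adjusting the start to match the deprived group's weight loss. Record sleep, since hunger can keep mice awake. Alternatively, give an extra deprived group palatable or supplemental food, with a diet-matched sleeping control, and see whether its weight holds. Neither approach is established as separating sleep loss from energy balance.

4. Collect all tissue when deprivation ends, before rebound feeding. Changes that fasting reproduces may be metabolic. Those it doesn't reproduce, or that persist when weight holds, are better candidates for sleep-loss effects, although handling stress could also cause them.

The weight loss is known from one lab's young, singly housed male C57BL/6J mice at 23 °C. It isn't established whether it extends to other mice or conditions, or alters any readout.

Free chow is adequate for measuring the procedure's total effect, or cortical Per1, Per2, Cry1, Dbp or Homer1a at its end. These transcripts respond similarly without food, though waking's energy cost could still contribute. Before attributing a change to lost sleep itself, run the pilot and choose controls accordingly.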